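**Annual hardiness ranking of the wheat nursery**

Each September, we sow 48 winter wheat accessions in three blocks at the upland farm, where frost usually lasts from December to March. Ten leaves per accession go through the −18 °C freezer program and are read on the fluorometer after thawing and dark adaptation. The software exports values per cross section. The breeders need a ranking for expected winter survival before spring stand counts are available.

1. Collect undamaged leaves in February, after weeks of frost and before regrowth. Newly hardened leaves look ideal but predict survival poorly.
2. Average trapping (TRo/CS), electron transport (ETo/CS) and reaction-center densities (RC/CSo, RC/CSm) by accession, because these predict more consistently than Fv/Fm.
3. Correlate each with dissipation (DIo/CS), which requires no stand counts. Repeat the collection later unless all four correlations are negative, since other patterns suggest incomplete acclimation.
4. Rank high values as hardier. Verify key selections by whole-plant regrowth, because step 3 has had little validation.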